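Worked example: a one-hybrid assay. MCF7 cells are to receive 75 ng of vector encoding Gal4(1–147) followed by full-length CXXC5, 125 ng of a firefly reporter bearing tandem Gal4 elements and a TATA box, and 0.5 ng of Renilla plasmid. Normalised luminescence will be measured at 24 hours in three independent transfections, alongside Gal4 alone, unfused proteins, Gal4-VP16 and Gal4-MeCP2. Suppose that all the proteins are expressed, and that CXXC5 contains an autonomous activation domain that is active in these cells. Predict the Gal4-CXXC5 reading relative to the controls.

Let's follow the fusion to the promoter. Gal4(1–147) supplies DNA binding, dimerisation and nuclear localisation, but activates very little by itself. The reporter has only Gal4 sites and a TATA box, so its baseline is low, and an activation domain tethered there should raise firefly output.

Could attaching CXXC5 stop Gal4 from binding? Expression alone would not rule that out, and Gal4-VP16 only shows that a different fusion works. However, this Gal4 fragment folds independently and tolerates a very wide range of partners at its C terminus, which is where we have put CXXC5. To hide an active domain, the fusion would have to lose most of its occupancy across several tandem sites. Nothing given suggests that, so we would revisit it only after an unexpectedly flat result.

We should also consider that CXXC5 has its own DNA-binding domain, which recognises unmethylated CpG. It could draw some fusion protein onto other DNA or affect the Renilla plasmid. But Gal4 binds its sites tightly, and the protein is overexpressed, so diversion is more likely to trim the signal than erase it. Unfused CXXC5 and the raw Renilla values will show us any sizeable effect that does not depend on tethering.

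Given an autonomous activation domain that works in these cells, we predict that Gal4-CXXC5 will give normalised luminescence clearly above Gal4 alone and above unfused CXXC5. The unfused proteins should stay near baseline because they are not recruited to the Gal4 sites. Gal4-MeCP2 should sit at or below baseline, although a minimal promoter leaves little room to show repression. Gal4-VP16 should be very high, and Gal4-CXXC5 will probably fall below it because VP16 is exceptionally strong. We can predict that order, but the exact fold activation has to be measured.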